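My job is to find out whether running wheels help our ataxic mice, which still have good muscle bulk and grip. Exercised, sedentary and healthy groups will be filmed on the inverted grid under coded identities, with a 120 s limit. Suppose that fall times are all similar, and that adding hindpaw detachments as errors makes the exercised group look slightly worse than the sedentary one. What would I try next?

Scorer bias comes to mind first, but the coded identities should prevent it.

My error score, however, assumes that maximum contact is the best performance. As ability returns, an animal can probably dispense with support that it used to need, so recovery may resemble carelessness. Exercised mice that had begun to climb would lose marks, and I could discard a useful intervention. Similar fall times near the limit wouldn't contradict a benefit.

I'd rescore the existing videos. Healthy mice hang by their forelimbs much more often than ataxic ones, so I'd remove hindlimb releases from the errors and provisionally count them as a good sign. I'd also count and time the brief pauses typical of ataxia, starting from a 1 s minimum. A real benefit should bring more releases and less immobility. Since greater willingness to explore could do the same, I'd check both scores against beam walking within each group.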